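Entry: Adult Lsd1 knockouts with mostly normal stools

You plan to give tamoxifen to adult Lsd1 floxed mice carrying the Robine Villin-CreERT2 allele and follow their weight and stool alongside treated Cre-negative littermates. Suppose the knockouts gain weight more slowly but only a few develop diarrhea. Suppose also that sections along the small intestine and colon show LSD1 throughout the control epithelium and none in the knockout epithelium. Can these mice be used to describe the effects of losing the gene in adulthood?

These readings arise when tamoxifen activates Cre in an intestine that developed with Lsd1 present. In mice, complete deletion at that stage slows weight gain and causes diarrhea in only a minority, so this is the expected picture.

A mild phenotype deserves suspicion when part of the epithelium still makes the protein. The constitutive Robine Villin-Cre line can leave Lsd1 undeleted in patches, and those animals appear healthy, probably because the spared crypts compensate. Complete lifelong deletion with JAX 021504 causes poor weight gain and usually diarrhea. Results differ between labs, so someone using a patchy driver should check it against a fully deleting one in their own colony, comparing weight and stool from 2 to 12 weeks with littermate controls.

Your mice carry Villin-CreERT2, which is a separate line despite the shared Robine name, and it deletes Lsd1 completely in adults. Your staining confirms that for your own animals. It tells you more than a deletion PCR band would, since a band requires only that some cells recombined. Changing to a constitutive driver would also replace your question about adult loss with one about lifelong loss.

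Proceed as usual:

1. Record the exact Cre allele, the tamoxifen schedule and the age at treatment.
2. File the images from both small intestine and colon with those of the Cre-negative controls, which show that the stain worked.
3. Compare weight change from the start of treatment between knockouts and their tamoxifen-treated littermates.
4. Report the proportion of each group with diarrhea, and keep knockouts with normal stools in the analysis.
5. Describe the findings as the effects of complete epithelial Lsd1 deletion in adults.

Keep the driver you have and finish the experiment.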